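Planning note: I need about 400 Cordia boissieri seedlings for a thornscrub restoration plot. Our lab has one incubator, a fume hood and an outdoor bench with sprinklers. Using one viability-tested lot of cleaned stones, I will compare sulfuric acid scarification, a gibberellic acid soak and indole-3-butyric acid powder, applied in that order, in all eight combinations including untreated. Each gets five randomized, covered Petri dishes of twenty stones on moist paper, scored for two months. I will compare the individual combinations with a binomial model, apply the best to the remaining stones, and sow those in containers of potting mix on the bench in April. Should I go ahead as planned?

The trial uses 800 stones, 100 per combination, giving a standard error of about five percentage points near 50% germination, or somewhat more if dishes vary. That can identify a large benefit, and confusing two nearly equal treatments would cost little. A single viability-tested lot removes differences between seed sources, the hood accommodates the acid work, and comparing individual combinations allows for interactions.

Applying the winner to the remaining stones, however, requires the ranking on paper to hold in irrigated potting mix. A uniform drop in emergence would merely call for more stones, but these treatments could change places. In a covered dish, indole-3-butyric acid powder stays against the stone for two months with no drainage. Concentrated auxin inhibits radicle elongation, and acid scarification may increase the embryo's exposure. Under sprinklers, much of the same coating would wash away or disperse into the mix, so a combination that looks harmful in dishes could be harmless or useful outside.

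The error can also run the other way. Residual gibberellin retained on paper may promote germination more than it would after leaching, and a treatment that produces many radicles may yield stunted roots or weak, elongated shoots that fail to establish. The dishes would count those as successes. How large these effects are in Cordia boissieri is uncertain, but they act directly on the treatments being compared, and neither replication nor the binomial model would reveal them before the remaining stones were committed.

The risk of choosing the wrong treatment is enough to change the plan, especially as the remedy needs no new equipment. Keep the eight combinations and five replicates, but sow them in randomized containers of the production mix under the sprinklers in April, and score healthy emerged seedlings. Those plants count toward the 400. Then treat the remaining stones with the winner, using its observed yield to size the sowing and accepting a delay of about two months for that batch.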